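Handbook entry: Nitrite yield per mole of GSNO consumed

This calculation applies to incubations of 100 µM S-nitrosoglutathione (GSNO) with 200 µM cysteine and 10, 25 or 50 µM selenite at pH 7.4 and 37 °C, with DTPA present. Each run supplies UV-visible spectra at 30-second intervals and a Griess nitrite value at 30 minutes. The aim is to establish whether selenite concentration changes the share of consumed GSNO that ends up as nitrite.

Most people would divide nitrite by the GSNO loss read at 334 nm after 30 minutes. That denominator can be far too small. GSNO disappears here in about five minutes or less, after which secondary products raise the absorbance to a plateau, even with A500 subtracted. The calculated yield can nearly double.

1. Plot A = A334 − A500 throughout each run and locate its minimum, because later readings understate consumption.
2. Examine the spectra. Loss of the 334 nm band supports completion, while growth in uncorrected A480 identifies secondary products.
3. Calculate consumed GSNO as 100 µM × (A_start − A_min)/A_start, where A_start belongs to GSNO alone. Record the time of the minimum. If the trace rebounds, this consumption is a lower bound, since decay and product formation may overlap.
4. Divide nitrite by that amount. A lower bound on consumption gives an upper bound on yield, so small differences between doses may mean little.
5. Do not assign missing nitrite to surviving GSNO, because recovery may be only about 70% after complete decomposition.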